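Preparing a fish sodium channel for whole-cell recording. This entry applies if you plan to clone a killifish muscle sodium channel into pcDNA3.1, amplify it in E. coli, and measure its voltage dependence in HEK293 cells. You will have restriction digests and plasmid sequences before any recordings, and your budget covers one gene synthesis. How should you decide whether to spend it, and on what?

Test the clones for stability first, and if they rearrange even under gentle growth, buy a maximally divergent gene. Routine codon optimization could waste your only synthesis. Poison frog NaV1.4 genes in pcDNA3.1 still recombine after it, whereas versions recoded as far as possible from the original DNA are stable and functional. The cause is unsettled, and neither the problem nor the fix is established for killifish.

Grow about ten clones under usual conditions and in a strain for unstable DNA at 30 °C, alongside a stable plasmid with the same backbone. Regrow at preparation scale, digest, and fully sequence those without unexpected bands.

If usual growth preserves the sequence, keep the construct. If only gentle growth does, use it and verify every preparation. If the control also rearranges, troubleshoot your strain and handling.

If your construct alone fails both ways, sequence cDNA PCR products directly and change as many bases as possible without altering the protein. Confirm the translation and order with automatic optimization off. Accept the replacement once it passes the same check and gives currents above those of mock-transfected cells.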